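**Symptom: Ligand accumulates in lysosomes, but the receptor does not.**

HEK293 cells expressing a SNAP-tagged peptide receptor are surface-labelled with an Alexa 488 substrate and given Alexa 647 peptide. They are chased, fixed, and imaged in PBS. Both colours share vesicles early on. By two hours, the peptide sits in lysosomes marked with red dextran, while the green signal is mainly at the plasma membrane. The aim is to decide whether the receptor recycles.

**Likely cause:** The receptor and peptide have probably separated during normal sorting.

A dark green channel can mislead when the label is GFP, which loses most of its fluorescence at lysosomal pH and can stay hidden after fixation. Such samples need permeabilization in neutral buffer before interpretation. Here the green label is Alexa 488, which stays bright across the pH range of endosomes and lysosomes. No unmasking step is needed, and ordinary colocalization analysis applies.

**Procedure:**

1. Prepare no-peptide cells to establish baseline traffic, untransfected cells to reveal nonspecific labelling, and single-colour samples to check bleed-through.
2. Fix dishes at several chase times in 4% paraformaldehyde for 15 minutes, then wash them into PBS.
3. Image every dish with the same settings, avoiding saturated pixels.
4. Outline lysosomes using the dextran channel alone. Measure background-subtracted receptor and peptide fluorescence within those outlines.
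5. Measure receptor fluorescence at the plasma membrane over the same period. A fall followed by recovery supports recycling, because only receptors that began on the surface carry dye.
6. Repeat the uptake with lysosomal protease inhibitors, since digestion can release labelled fragments that leave the cell or wash out. New lysosomal signal would indicate that some receptor arrives and is broken down.
7. Follow total receptor over 24 hours by immunoblotting, with and without peptide. Loss supports degradation, although stable levels cannot exclude some delivery.

**Interpretation:** If labelled receptor returns to the surface and remains undetectable in lysosomes with inhibitors present, report that it predominantly recycles while the peptide travels onward. State the label, fixation conditions and chase times, and describe lysosomal receptor as "not detected", since a small amount could lie below background.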